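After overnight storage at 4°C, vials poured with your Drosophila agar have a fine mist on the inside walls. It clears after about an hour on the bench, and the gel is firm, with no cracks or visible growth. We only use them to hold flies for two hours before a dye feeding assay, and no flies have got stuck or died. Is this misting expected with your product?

Yes, a fine mist is expected after storage at 4°C. An agar gel is mostly water, and some of that moisture condenses on the vial walls as the temperature changes. Mist that clears on the bench, over a firm gel with no cracks or growth, means the vials are fine for your two hour hold.

Keep giving them about an hour to reach room temperature, and add flies once the walls are clear, since dry walls prevent sticking. If a vial ever has larger drops, tap them out or wipe them away with a clean tissue.

If you would like less misting, let freshly poured vials set and cool completely under a clean cloth before plugging them, then refrigerate them in a sealed bag so the gel does not dry out. For an early start, you can also leave the bag on the bench the evening before.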